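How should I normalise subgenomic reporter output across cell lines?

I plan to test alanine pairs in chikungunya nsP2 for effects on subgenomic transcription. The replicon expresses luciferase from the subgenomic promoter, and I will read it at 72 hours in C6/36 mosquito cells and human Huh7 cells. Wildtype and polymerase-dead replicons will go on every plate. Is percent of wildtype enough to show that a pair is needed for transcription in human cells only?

Reporter output comes from whichever genomes are active in the well, and they may differ from the one you transfected. For at least one chikungunya double-alanine replicon, human cells give background and mosquito cells give normal signal, yet the mosquito RNA can shift from almost entirely mutant at 24 hours to almost entirely wildtype at 72. Your normalisation would score that as unimpaired transcription, and both controls would look fine.

For any mutant that works in only one line, do the following.

1. Harvest RNA from parallel wells at 24, 48 and 72 hours, reading luciferase each time.

2. Amplify across the alanine pair by RT-PCR, using 48 to 72 hour RNA from the line with signal, and Sanger sequence it. This is the step that matters most. Sequence the input transcript too, and include a reaction without reverse transcriptase to reveal template DNA carryover. Open the chromatograms, since automatic base calls can hide a second peak.

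3. If there are wildtype peaks, don't assign the luciferase value to the mutant. Try again from a fresh, verified clone, which may help if the input was contaminated. It won't stop reversion, the more probable source, so the repeat needs sequencing as well.

4. If the trace is purely mutant, you could be reading RNA left from the transfection. Use quantitative RT-PCR to confirm that levels clearly exceed the polymerase-dead control. Then sequence the rest of the coding region, in case a second change is compensating.

5. For a mutant that proves stable, compare how strongly wildtype amplifies in each line, because a less supportive line can make a general weakness look host-specific. Account for temperature too, as C6/36 cells usually grow at 28 °C and Huh7 at 37 °C.

Set up the extra wells now, and calculate percent of wildtype for an active mutant only after confirming that the replicated RNA retains both alanines.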